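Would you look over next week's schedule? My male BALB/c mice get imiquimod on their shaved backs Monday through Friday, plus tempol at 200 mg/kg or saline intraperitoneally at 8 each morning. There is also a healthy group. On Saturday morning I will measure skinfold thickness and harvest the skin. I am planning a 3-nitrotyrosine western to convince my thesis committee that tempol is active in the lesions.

Your harvest falls a full day after Friday's injection. Tempol lowers skin 3-nitrotyrosine only temporarily, so expect diseased levels by Saturday even if the mice improve.

Measure skinfolds on Saturday, then give another dose of tempol or saline and euthanize each mouse 30 minutes later. Stagger the injections, keep the time since cream equal, and snap-freeze immediately. Check that the diseased saline group reads above the healthy group before judging tempol. The timing evidence is limited, so keep some mice from both arms on your original schedule to check the rebound yourself.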